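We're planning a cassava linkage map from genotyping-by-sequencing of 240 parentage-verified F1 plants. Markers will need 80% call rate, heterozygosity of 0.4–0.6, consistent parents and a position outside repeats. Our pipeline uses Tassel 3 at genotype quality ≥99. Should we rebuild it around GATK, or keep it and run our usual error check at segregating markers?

**Best answer**

Stray pollen is the usual worry in a cross, but your parentage verification covers that.

More interesting is that your check sees only accepted positives. Such checks miss false discoveries made when small errors act on abundant uniform material. Tassel 3 can turn about thirty times more monomorphic sites into SNPs than GATK at quality ≥20, which is why whole outputs are compared by Mendelian class, using heterozygosity and allele frequency.

To hurt you, though, those sites must reach the map. They typically have only a few heterozygotes, whereas you require at least 40% and matching parents. That removes most spurious SNPs from either caller, and at mappable markers the two are similarly accurate. Keep your pipeline and run the usual check.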